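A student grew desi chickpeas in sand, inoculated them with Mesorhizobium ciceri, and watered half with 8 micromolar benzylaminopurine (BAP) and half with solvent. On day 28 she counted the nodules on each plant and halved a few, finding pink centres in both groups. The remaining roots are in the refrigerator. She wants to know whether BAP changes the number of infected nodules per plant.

Consider what produces a pink structure. Rhizobia make infected nodules, but BAP alone can make chickpea pseudonodules that turn pink by three to four weeks. Therefore:

Pink count = pink infected nodules + pink pseudonodules.

The second term inflates the BAP group, so inhibition could disappear or resemble stimulation. Peripheral vascular bundles occur in both structures and cannot separate the terms. Infected cells can.

Cut central 100 micrometre sections, including from pink structures, and stain with 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents mean infected. Only smaller cells with unstained interiors across several sections mean uninfected. Ignore stained walls and record decayed structures as unscorable.

A random sample estimates a plant's infected fraction, which gives:

Infected nodules = total structures × infected fraction of that plant's sample.

Never transfer fractions between treatments. Set staining time using uninoculated BAP plants and inoculated solvent plants, and add uninoculated solvent plants to detect contamination. Evidence for pink pseudonodules is limited and qualitative, so these references also check it in her cultivar.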